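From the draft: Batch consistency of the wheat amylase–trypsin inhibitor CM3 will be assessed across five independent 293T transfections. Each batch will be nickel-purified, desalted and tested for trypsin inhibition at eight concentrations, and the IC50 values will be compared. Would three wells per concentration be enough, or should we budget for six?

Colleague's comment: Replication helps only if there is a signal, and you are borrowing yours from the protein's natural source. A subunit expressed alone elsewhere need not keep that behaviour, perhaps because it lacks partners or is processed differently. Your five batches are likely to give five flat curves, with no IC50 to compare however many wells you fill.

Neither trypsin nor α-amylase is reported to respond to human-cell CM3, or to Pichia-derived 0.19, CM1 or CM3. Limited evidence shows that human-cell CM3 inhibits α-glucosidase, so budget first for a pilot with that enzyme. Run one fresh batch in triplicate against yeast α-glucosidase at pH 6.8, following p-nitrophenyl-α-D-glucopyranoside hydrolysis at 405 nm. Require dose-dependent inhibition, a working acarbose control and an inactive mock purification. Then use that curve to set the eight concentrations, and its scatter to choose the number of wells.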